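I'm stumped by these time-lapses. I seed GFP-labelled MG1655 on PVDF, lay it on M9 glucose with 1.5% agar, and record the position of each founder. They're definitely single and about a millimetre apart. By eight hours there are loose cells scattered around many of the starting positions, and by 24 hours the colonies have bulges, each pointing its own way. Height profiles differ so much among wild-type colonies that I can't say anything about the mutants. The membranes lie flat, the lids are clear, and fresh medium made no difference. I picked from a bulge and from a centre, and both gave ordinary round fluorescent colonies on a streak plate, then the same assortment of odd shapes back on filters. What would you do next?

I would test a ΔfliC version of your strain, because the cells are probably swimming. Wet PVDF can carry a thin liquid film even when the lids are clear. Early daughters swim off, settle and grow into the bulges. That explains the loose cells at eight hours, and your restreaks argue against mutants or contamination.

Stab your stock into 0.3% tryptone agar tonight at 30°C, since MG1655 stocks vary in motility. Then move the Keio fliC deletion into your GFP strain by P1 transduction, checking first that kanamycin resistance is free to use. Compare about 20 colonies of each on filters at eight and 24 hours. If the scatter and bulges disappear, use that background for all your mutants. For a quicker preview, try the Keio strain itself on a filter.

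Meanwhile, dry plates open in a flow hood for 20 to 30 minutes and let the seeding liquid absorb completely. Keep the timing fixed, because moisture affects height too.

If nonmotile cells still scatter, liquid is probably carrying them passively. In that case, or if your experiment needs intact flagella, try 2% agar with 0.2 µm track-etched polycarbonate, or seed directly on agar. Check whether any of your mutants affect motility, as that alone could look like a height phenotype.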